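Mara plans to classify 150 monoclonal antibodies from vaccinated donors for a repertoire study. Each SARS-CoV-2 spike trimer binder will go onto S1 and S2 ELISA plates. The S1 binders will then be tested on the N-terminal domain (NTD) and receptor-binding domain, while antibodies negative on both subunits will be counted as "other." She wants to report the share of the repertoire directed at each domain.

Mara should run both domains on every antibody, alongside the subunits and trimer at matched molarity. An antibody can bind NTD and trimer yet give no signal on S1, so her scheme could move NTD binders into "other." With evidence from only one commercial fragment pair, the frequency is an open question, which the full panel will answer for her collection. She should count these antibodies as provisional NTD binders, and make the assignment final only when knockouts and competition with mapped antibodies agree on the trimer.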